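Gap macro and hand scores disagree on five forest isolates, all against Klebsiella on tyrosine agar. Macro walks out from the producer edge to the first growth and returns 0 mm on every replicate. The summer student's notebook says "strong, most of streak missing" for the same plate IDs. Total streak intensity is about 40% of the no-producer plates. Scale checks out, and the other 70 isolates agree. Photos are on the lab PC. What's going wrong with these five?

Most likely Klebsiella grows beside these producers but is inhibited farther out, so the macro stops at 0 mm. This paradoxical zone (Eagle effect) can occur with Klebsiella against Streptomyces on tyrosine agar (ISP7), though its mechanism is uncertain. The reduced streak intensity supports the student.

Open the photos and overlay where the macro stopped. If it's Klebsiella, score the whole streak against the no-producer plates, totalling missing and thinned lengths separately. Isolated colonies near the producer may be resistant variants. If it's bare brown agar, the macro is mistaking melanin for growth, so subtract the background from beside the streak. If it's the producer's fringe, redraw the edge.

Use hand scores for now, and check any macro change against the other 70. Keep the five and repeat them with fresh, evenly swabbed 0.5 McFarland inoculum, reversing the stroke. Real inhibition recurs at a similar distance from the producer, whereas inoculum depletion follows the stroke. If the gaps are ambiguous, subculture from them.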